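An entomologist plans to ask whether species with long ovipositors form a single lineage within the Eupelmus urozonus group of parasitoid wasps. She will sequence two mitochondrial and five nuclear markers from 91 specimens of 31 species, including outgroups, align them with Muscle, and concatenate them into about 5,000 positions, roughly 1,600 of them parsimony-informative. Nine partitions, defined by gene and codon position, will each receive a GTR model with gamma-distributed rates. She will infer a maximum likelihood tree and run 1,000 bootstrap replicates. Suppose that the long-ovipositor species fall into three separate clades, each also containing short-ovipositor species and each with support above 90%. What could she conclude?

If her conclusion turned out wrong despite strong bootstrap values, I would look for something shared by every replicate, because resampling cannot expose a bias in the method or the underlying data.

One candidate is the choice of maximum likelihood itself. Bayesian inference on the same alignment and model uses the same likelihood, however, and with about 1,600 informative positions the data should outweigh reasonable priors. The two methods may disagree at short, weakly supported branches, but they are very unlikely to disagree over three clades that each exceed 90%. A Bayesian run would probably return the same groups with higher support values.

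A more substantial candidate is that concatenation hides conflict among genes. Mitochondrial introgression or incomplete lineage sorting can misplace a species with high support. To rescue a single long-ovipositor lineage, though, such errors would have to break up all three mixed clades, or at least move the long-ovipositor members out of two and separate them from their short-ovipositor relatives in the third. One misplaced species is plausible, but that much coordinated error across a dataset including five nuclear markers is unlikely. Comparing the nuclear and mitochondrial trees would be an easy check.

She could conclude that the long-ovipositor species do not form a single lineage within the group, and that ovipositor length is an evolutionarily labile character and a poor basis for defining natural subgroups. This holds even if the relationships among the three clades are poorly resolved. Repeated lengthening is a reasonable interpretation, but the result does not establish exactly three independent origins, since a long ancestral ovipositor followed by repeated shortening could also produce it. Counting gains and losses would require ancestral-state reconstruction.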